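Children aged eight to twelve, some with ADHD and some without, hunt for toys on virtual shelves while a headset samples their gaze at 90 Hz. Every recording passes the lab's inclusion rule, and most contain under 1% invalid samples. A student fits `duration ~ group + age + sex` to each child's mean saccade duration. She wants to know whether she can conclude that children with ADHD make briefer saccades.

**What else should she fit?**

She should add each child's percentage of invalid samples as a continuous covariate and report both group estimates with confidence intervals. Even rare gaps can truncate five-sample saccades, so unequal loss can mimic a group effect.

**What if ADHD itself causes the gaps?**

She should still adjust. Fidgeting that shortens saccades by interrupting tracking creates measurement error.

**What if the difference fades?**

She should report that it cannot be distinguished from tracking quality. An artifact remains unproven, because loss may also reflect symptom severity.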